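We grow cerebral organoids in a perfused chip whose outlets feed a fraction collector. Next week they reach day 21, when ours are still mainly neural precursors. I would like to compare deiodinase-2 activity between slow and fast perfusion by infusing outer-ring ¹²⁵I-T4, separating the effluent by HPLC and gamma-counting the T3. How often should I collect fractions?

Harvest the chambers and measure the enzyme in sonicates. Effluent, like dish medium, reveals only T3 that escapes intact, so any collection schedule could miss active deiodinase-2. Precursors might keep their T3, and their deiodinase-3 can degrade it. Whether perfusion improves release is uncertain, which you can test by pairing effluent with tissue assays.

Collect both flow groups at the same age. Rinse them and sonicate on ice in 0.1 M phosphate with 0.25 M sucrose and 1 mM EDTA. For a first trial, make 200 µL reactions containing 50 µg protein, 20 mM dithiothreitol, 1.5 nM T4 and 100,000 cpm newly purified tracer. Supply 10 nM nonradioactive T3 as a competing substrate for deiodinase-3.

Run a time course up to three hours at 37°C, including tubes without tissue. Stop with two volumes of cold methanol, centrifuge, dilute with 20 mM ammonium acetate, and separate by HPLC.

Use linear time points below 20% substrate consumption. Double the background-corrected proportion of counts in T3, multiply by pmol T4, and divide by mg protein and hours to obtain each group's capacity.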